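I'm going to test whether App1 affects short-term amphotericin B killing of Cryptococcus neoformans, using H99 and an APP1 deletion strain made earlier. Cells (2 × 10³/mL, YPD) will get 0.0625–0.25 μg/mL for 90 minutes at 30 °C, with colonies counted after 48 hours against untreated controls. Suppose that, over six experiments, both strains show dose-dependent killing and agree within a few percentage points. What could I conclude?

Let's sketch the two survival curves, each normalised to its own untreated control. Both fall as amphotericin B rises, and they lie almost on top of each other. The dose dependence tells us that the drug worked and that we sampled a range in which a shift in susceptibility could appear. Since the drug acts directly on membrane ergosterol, 90 minutes is a reasonable window for measuring early lethal damage.

We might wonder whether making the deletion introduced some other defect. That would matter greatly if the strains differed, because we could blame App1 for someone else's work. Here, though, a second change would have to cancel a real App1 effect in both direction and size, at every dose. That is possible but unlikely, and provided the deletion itself has been verified, we don't need a complemented strain to make sense of this result.

We might also ask whether drug carried onto the plates keeps killing. These concentrations are low, free drug is diluted into the agar, and both strains are handled alike. Some cell-bound drug may continue to act, but that simply means that we measure the ability to form a colony after a 90-minute exposure. To conceal a strain difference, it would have to push survival close to zero throughout, which our graded curves argue against.

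So we can conclude that losing App1 has no appreciable effect on short-term amphotericin B killing of H99 at 0.0625–0.25 μg/mL in YPD at 30 °C. We should report the confidence interval for the difference between strains, since that shows how small an effect the six experiments exclude. The conclusion applies to these dilute cultures in rich medium, and it leaves open whether App1, as an antiphagocytic protein, influences treatment outcome in a host.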